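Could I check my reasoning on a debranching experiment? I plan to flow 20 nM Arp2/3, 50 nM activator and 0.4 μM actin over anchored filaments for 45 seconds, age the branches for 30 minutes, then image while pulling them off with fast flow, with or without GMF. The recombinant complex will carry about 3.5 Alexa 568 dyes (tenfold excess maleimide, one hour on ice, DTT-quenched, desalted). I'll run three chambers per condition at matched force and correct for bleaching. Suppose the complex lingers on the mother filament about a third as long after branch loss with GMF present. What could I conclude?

You could conclude that GMF speeds the departure of the Arp2/3 complex left on the mother filament after its branch has gone. If the survival curves are roughly single exponentials, a third of the dwell time means about three times the off-rate at that GMF concentration.

Your clock starts at branch loss, so this is a separate effect from GMF making branches fall off sooner. Branch age and force are matched, and once the daughter has gone, drag on the lone complex is negligible. Bleaching would look like departure, but you are correcting for it, and a shared bleaching rate would pull the two lifetimes together anyway.

Could 3.5 dyes per complex be responsible? Modified cysteines might shift the absolute lifetime somewhat, but the same labelled preparation goes into both conditions, and every complex you score has already built a branch that survived 30 minutes. To produce your result, the dyes would have to create a sensitivity to GMF, which already binds the unlabelled complex. A dye near that interface would more likely weaken binding and shrink the effect, so the labelling doesn't change my reading.

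I'd report the ratio with its uncertainty across the three chambers per condition, and say that GMF destabilises the remaining complex on the mother filament about threefold. That would leave it less time in which to grow a new branch.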